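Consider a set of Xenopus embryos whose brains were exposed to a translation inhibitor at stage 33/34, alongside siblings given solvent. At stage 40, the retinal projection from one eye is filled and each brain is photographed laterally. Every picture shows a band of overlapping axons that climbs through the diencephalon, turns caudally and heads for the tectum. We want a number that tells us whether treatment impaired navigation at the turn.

Start with how the band is formed. Suppose N axons reach the turn and a fraction p continue correctly, while the others stop. The turn then contains N axons, and the path beyond contains pN.

Turn angle comes from the course of those pN axons. Tract length and target arrival come from the farthest of them. Provided enough remain visible, none of these scores depends much on p. A large partial stall can therefore look normal.

Width does depend on p, because fewer axons generally make a narrower band. It also varies with brain size and labeling, so it needs a reference within the same tract. The turn supplies one, since both stopped and continuing axons are present there. This gives

R = W2/W1,

where W1 is the width at the turn and W2 is the greatest width beyond it. Normal tracts give R near 1, and stalling lowers it.

The procedure follows from this reasoning.

1. Treat before axons meet the turn and label after most control axons reach the tectum, because axons still in transit also produce a taper.
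2. Define turn landmarks, edges and the downstream search limit in pilot controls, since each affects R.
3. Measure both widths blind, perpendicular to the tract.
4. Compute R for all well-filled brains, since an innervated target shows only that p exceeds zero. If nothing passes, W2 is zero. If nothing reaches the turn, count that brain separately.
5. Compare R with siblings, recording angle, straying and bundling separately. A whole tract can turn wrongly without narrowing.
6. Inspect the individual widths and axon endings. Spreading can inflate either width, and endings strewn along the route suggest slow growth, which is plausible with this inhibitor and testable at a later stage.

Width is not strictly proportional to axon number, so R does not estimate p. The argument also fails for sparse labeling or normally branching tracts.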